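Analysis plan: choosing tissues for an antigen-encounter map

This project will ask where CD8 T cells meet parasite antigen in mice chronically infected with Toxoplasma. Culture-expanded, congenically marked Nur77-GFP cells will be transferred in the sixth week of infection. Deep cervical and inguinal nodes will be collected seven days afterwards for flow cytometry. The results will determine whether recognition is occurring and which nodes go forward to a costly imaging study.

The primary outcome will be the fraction of donor cells that has fully diluted CellTrace Violet. Cells will be labelled at 10 μM for 20 minutes at 37 °C, and each recipient will get 4 to 5 million intravenously. GFP will not determine selection because, in one or more chronic mouse Toxoplasma models, it is similar with and without antigen at this time, despite a roughly fivefold difference in full dilution.

Each node type will be tested against the same type from time-matched mice carrying the antigen-negative parental strain. A cervical-to-inguinal ratio would conceal the response, since the two sites show comparable dilution.

A clear excess over parental will be reported as recognition within the host, with no site or date assigned. Inguinal nodes retain little parasite DNA by the chronic stage. Their divided cells might reflect antigen left from acute infection or might have arrived from elsewhere, and this assay cannot distinguish those possibilities.

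If the excess is present, both node types will advance to imaging, regardless of GFP.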